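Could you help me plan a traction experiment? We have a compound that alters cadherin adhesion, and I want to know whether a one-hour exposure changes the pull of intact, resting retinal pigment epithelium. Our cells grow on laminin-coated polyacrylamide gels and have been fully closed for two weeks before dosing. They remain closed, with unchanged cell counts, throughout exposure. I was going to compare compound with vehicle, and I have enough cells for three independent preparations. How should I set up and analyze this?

Your two-group comparison is the right one. Coverage needs to be a separate factor when a claim spans growing and closed sheets, because control traction can drop steeply at closure while treated traction stays put, reversing the apparent effect. Your sheets closed long before dosing, they stay closed, and your question concerns only that state. Subconfluent cultures would answer a different question.

1. Prepare two or three gels per group from each preparation, with the same stiffness, coating and culture time. Add preparations if a pilot shows high variability.
2. Assign gels randomly to compound or vehicle, match the solvent concentration, and run both groups in the same session. Stagger dosing so that each gel gets one hour.
3. Choose several fields per gel, away from the edge, without looking at their traction. Image cells and beads under stable temperature and pH, and record coverage and cells per area as routine documentation.
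4. Remove the cells and image the relaxed beads at the same positions. Correct for stage drift and reconstruct every field with identical settings. Process a cell-free gel in the same way to estimate noise.
5. Calculate T = sqrt(mean(tx² + ty²)) for each field, where tx and ty are the traction components. Confirm that the values lie above noise.
6. Average fields within gels, then gels within preparations, since fields on one gel are not independent replicates.
7. Calculate E = ln(T_compound / T_vehicle) for each preparation. Take the mean and its confidence interval across preparations, and exponentiate them to give a fold change. Show the absolute tractions alongside it.

An interval wholly above one indicates increased traction, and one wholly below indicates decreased traction. Report the result as the effect of a one-hour exposure on mature, closed retinal pigment epithelial monolayers.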